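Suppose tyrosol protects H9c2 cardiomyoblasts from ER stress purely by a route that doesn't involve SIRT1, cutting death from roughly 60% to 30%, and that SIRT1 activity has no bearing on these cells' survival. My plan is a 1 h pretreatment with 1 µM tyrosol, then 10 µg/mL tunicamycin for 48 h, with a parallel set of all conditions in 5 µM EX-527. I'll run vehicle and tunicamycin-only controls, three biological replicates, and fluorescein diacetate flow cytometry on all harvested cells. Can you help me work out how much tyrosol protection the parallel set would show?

EX-527 inhibits SIRT1, so it should reduce protection only to the extent that protection depends on that enzyme. Under your assumptions, tyrosol works without SIRT1, and losing SIRT1 activity does not alter survival, so neither the tunicamycin death rate nor the rescue should move.

Could the inhibitor act on something else over 48 h? It would have to kill cells itself or interfere with tyrosol's route. At 5 µM it is within the usual working range and below the roughly tens of micromolar needed for substantial inhibition of SIRT2 or SIRT3, so that is unlikely. Your parallel set also includes EX-527 alone and with tunicamycin, which lets you measure protection against the matching baseline.

With EX-527 present, expect vehicle-level death in unstressed cells, about 60% death with tunicamycin and about 30% with tyrosol plus tunicamycin. The three replicates will scatter somewhat, but the parallel set should show the full protection: about 30 percentage points, or a halving of cell death.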